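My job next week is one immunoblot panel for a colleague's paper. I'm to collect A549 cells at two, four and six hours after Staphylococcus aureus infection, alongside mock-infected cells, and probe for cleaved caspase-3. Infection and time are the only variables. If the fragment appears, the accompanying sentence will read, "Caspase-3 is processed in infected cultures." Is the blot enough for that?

I'd need more if we were rescuing cells with Z-VAD-fmk and calling their death caspase-dependent. That compound also inhibits purified staphopain A, an S. aureus protease that hastens epithelial killing, so rescue leaves the target uncertain. But this panel uses no inhibitor, and the sentence makes no claim about what death requires. A blot measures processing directly, so the ordinary reading holds.

I'll pool floating and attached cells at each time, so that I keep the dying ones, and load equal protein on a gel suited to small fragments. A commercial apoptotic lysate will serve as the positive control. After transfer to a 0.2 μm membrane, I'll probe for the cleaved fragments at about 17 and 19 kDa, full-length caspase-3 and a loading control. I'll keep exposures below saturation, compare each lane with its time-matched mock, and repeat with independent infections.

If the fragments reproducibly rise above the mock level, I'll send my colleague the panel with the sentence as written.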